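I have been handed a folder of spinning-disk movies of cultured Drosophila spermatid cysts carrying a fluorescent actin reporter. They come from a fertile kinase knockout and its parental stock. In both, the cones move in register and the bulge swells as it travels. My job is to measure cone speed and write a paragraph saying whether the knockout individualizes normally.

Actin cones can travel down a cyst without sealing its spermatids into separate membranes or emptying them of cytoplasm. My movies therefore share the blind spot of a fixed stain, however precisely I measure speed. Fertility cannot fill the gap, since males can breed with around half their cysts failing. Evidence for such well-hidden failure is sparse, so I have to check this line directly.

I will request transmission electron microscopy of testis cross-sections from several males of each stock, two to four days old. Young cysts share cytoplasm anyway, so I will choose central ones with differentiated mitochondrial derivatives, including a dark major derivative. The parental stock will show how often that choice admits unfinished cysts.

Each cyst gets two scores. Are all 64 spermatids individually enclosed? Have they shed their cytoplasm, or do large fingers remain? I will fix an acceptable margin now and require both defect fractions, taken per male, to match controls within it.

For today, I can write only that males are fertile and cone movement appears normal.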